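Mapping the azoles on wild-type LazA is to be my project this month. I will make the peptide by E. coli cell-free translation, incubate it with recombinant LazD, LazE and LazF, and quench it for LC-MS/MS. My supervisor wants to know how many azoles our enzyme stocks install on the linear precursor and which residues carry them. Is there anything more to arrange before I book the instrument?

Most people would just incubate with LazDEF and compare against untreated peptide, and that is right for this job. I would have to think about timing if I were carrying the material through to lactazole A. Supplying the dehydratase and macrocyclase after the azoles are in place gives rings with a surplus or missing dehydration, so that synthesis calls for all five enzymes, Streptomyces tRNA-Glu and its synthetase together at the outset.

My samples, however, never meet LazB or LazC. There will be no dehydroalanine formation or macrocyclization to go astray. LazF does contribute to serine dehydration, but only after LazB has acted. Adding the remaining enzymes would just consume the linear peptide that I want to examine.

The work can therefore follow the ordinary course.

1. I'll translate one batch and split it into a reaction and a control without enzymes, so that both start from identical material.
2. I'll use a mix of 1 µM LazD, 1 µM LazE and 2 µM LazF, buffered with 50 mM Tris at pH 8.0 and supplemented with 5 mM ATP, 10 mM MgCl2 and 1 mM DTT.
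3. I'll keep the tubes at 25 °C and take early and overnight samples to see whether the mass has stopped changing.
4. After quenching and desalting, I'll measure intact masses. Each azole removes about 20.03 Da, whereas an unoxidized azoline removes about 18.01 Da.
5. I'll fragment the modified peptide and compare it with the control to locate those losses. Cleavage next to azoles can be poor, so I'll assign individual residues only where the fragments support it.
6. If a cysteine assignment is unclear, I'll alkylate a portion with excess iodoacetamide, which adds 57.02 Da per free thiol.

I'll book the instrument and run the LazDEF experiment as it stands.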